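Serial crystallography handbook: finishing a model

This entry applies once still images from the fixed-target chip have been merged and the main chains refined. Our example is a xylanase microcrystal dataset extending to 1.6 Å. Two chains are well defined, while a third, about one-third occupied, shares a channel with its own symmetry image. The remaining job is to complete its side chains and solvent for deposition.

Merged serial data average over cells just as rotation data do. Both orientations therefore appear superimposed, and recontouring cannot untangle them. Build in an artificial supercell.

1. Exclude twinning, indexing ambiguity, wrong symmetry and overlooked superlattice spots, which need other remedies.
2. Triple an axis, say c, that permits clash-free ordering of molecule, mate and vacancy. Confirm that the space-group operators still apply.
3. Place three translated sets of ordered chains and one channel chain, all fully occupied, so that the average is unchanged.
4. Reindex as (h, k, 3l) to match. Expect one-third completeness.
5. Give every unmeasured reflection a free-R flag too, retaining the old flags. Never skip this, because it makes REFMAC5 insert the calculated terms that separate the orientations.
6. Rebuild, recopy the ordered chains from one corrected set, and refine with NCS restraints each round, since the data cannot distinguish the copies. Validate geometry, because the map is mostly model-derived.
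7. For deposition, restore the measured cell, remove duplicates, give the channel chain and its solvent occupancy 0.33, and refine once against the original data.
8. Inspect R-free and difference density, because experience with this procedure is slight.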